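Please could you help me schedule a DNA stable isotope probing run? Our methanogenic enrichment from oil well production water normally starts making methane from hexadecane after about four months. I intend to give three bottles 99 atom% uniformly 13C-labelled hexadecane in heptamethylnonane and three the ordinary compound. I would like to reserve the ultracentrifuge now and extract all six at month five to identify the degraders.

Keep that booking flexible. Cultures like yours can start about two months later on labelled hexadecane, although your culture and lot may differ. The cause is unknown. At month five, you could be comparing different growth stages with too little labelled DNA.

Add spare labelled bottles and three substrate-free controls from the same inoculum, and allow extra months. Measure methane in every bottle every one to two weeks, subtracting the control values. Harvest only active bottles during each treatment's exponential phase, and use one date only if the curves overlap.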